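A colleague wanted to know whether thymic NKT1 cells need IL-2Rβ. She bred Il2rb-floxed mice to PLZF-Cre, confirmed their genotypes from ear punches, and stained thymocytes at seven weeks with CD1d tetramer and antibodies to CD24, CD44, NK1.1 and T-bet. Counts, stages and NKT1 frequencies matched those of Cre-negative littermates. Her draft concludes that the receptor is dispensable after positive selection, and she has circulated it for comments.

The conclusion assumes that the receptor vanished just after selection, which ear genotyping cannot establish. With this cross, excision is rare at stage 0, builds through stage 3 and remains incomplete. Even deleted cells keep some surface CD122. Normal populations are therefore expected, although germline deficiency severely depletes NKT1 cells.

She should measure excision at each stage, using a reporter within the allele if available, or PCR on sorted cells. Next, she should stain CD122 and divide the background-subtracted intensity of deleted cells by that of controls at the same stage. This shows how much receptor was present as the cells matured. STAT5 phosphorylation after IL-15 stimulation would test whether it still signals.

Germline knockouts would provide a comparison lacking the receptor throughout. She should examine them at four to six weeks to limit autoimmune effects, checking that conventional thymocytes develop normally.

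For now, the draft can say that this cross leaves development intact. While receptor remains, continued signalling and an earlier, completed requirement are both possible.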